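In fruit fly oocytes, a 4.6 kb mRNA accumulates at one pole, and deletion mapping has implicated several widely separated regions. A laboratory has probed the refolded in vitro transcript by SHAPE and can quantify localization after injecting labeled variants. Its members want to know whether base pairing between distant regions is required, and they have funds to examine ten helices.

**1. Why is it insufficient to pick the least reactive helices from a SHAPE-directed model?**

That model describes the prevailing conformation in buffer. A pairing that needs oocyte proteins, or forms fleetingly, may be open or replaced there. The restraint m × ln(reactivity + 1) + b, with m = 2.6 and b = −0.8 kcal/mol, penalizes pairing once reactivity passes roughly 0.36. Sampled structures carry the same penalty, and nudging m or b barely changes it, so a functional helix can stay hidden.

**2. How should the ten be chosen?**

Fold the entire mRNA twice, with and without SHAPE. Impose no distance cap, force only independently verified structures, and sample suboptimal folds each time. Pool the distant helices as shared, SHAPE-only or thermodynamics-only, expecting many differences. Rank by pairing probability inside each class, because an average would sink helices found in just one run. Take four shared and three of each other kind, a reasonable though untested division.

Above all, retain thermodynamics-only helices whose strands are reactive or locally paired. Real partners can sit in loops or rival helices, and probing that sample again cannot eliminate them. Also look for complementary segments that the SHAPE model leaves unpaired with each other but separated by few intervening base pairs, treating such closeness as an unvalidated clue.

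**3. What would support a pairing, and what would remain uncertain?**

Disrupt each strand separately, then restore pairing in a double mutant. Express localization as a fraction of wild type. If the singles were 0.5 and 0.4, independent defects would predict 0.2. A double clearly above that product and both singles supports pairing, even without full rescue. Repeat weak effects with competitor RNA or under limiting conditions.

The selection scheme has little validation and no known false-positive rate, so record confirmations by class. Pairings missing from both folds, including pseudoknots, remain possible.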